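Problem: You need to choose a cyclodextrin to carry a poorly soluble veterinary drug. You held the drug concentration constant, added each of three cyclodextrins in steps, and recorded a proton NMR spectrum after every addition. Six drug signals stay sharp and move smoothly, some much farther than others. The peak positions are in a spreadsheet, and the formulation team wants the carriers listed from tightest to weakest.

Solution: Rank by one Kd shared across the drug's protons, after checking them individually. Following a single peak can reverse the order, and averaging separate constants gives too much influence to small or nearly straight curves, which often yield extreme values.

First fit each proton to δ = δ₀ + Δδmax·f. Here f = [S − √(S² − 4PL)]/(2P) and S = P + L + Kd, with P the total drug and L the total cyclodextrin concentration. Then act on what you see:

- If the protons agree, or only small or nearly linear shifts stray, fit them together with a common Kd and individual δ₀ and Δδmax values. Show the separate estimates alongside it.
- If large, saturating shifts disagree beyond their bootstrap uncertainty, check pH and referencing. If the conflict remains, report an apparent Kd for each proton.
- If every curve is straight, leave that carrier unranked.

Finally, redo the ranking with each proton removed in turn. Call one carrier tighter only if it stays ahead every time, and otherwise name the proton that decides the order. Pooling is supported for cyclodextrin–drug complexes with Kd around 0.1–1 mM, but confirm a costly choice by calorimetry.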